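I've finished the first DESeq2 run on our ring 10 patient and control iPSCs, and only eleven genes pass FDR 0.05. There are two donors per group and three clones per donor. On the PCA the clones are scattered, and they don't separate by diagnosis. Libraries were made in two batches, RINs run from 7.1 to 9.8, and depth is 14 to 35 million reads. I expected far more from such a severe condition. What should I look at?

Check first what each patient clone now carries. Rings in iPSCs can lose or gain large segments, or be replaced by a duplicate of the normal homologue, which could scatter clones and dilute your contrast. Plot each clone's expression along all of chromosome 10, expecting roughly half the control level where deleted. Confirm with a SNP array, ideally from the sequenced harvest, since karyotyping resolves ring content poorly. Corrected clones show two copies with chromosome-wide loss of heterozygosity. Use the array, not expression, to exclude clones or model dosage.

Next, colour the PCA by batch, RIN, sex and differentiation markers, and check identities using RNA variants. Include batch in the model unless it is confounded with diagnosis. Your depth is adequate.

Clones aren't independent replicates, so sum counts per donor or use dream with donor as a random effect, which may shorten your list.

Eleven genes is plausible with four donors, even in a severe condition. If the rings are intact, try ranked gene set testing, then an affected lineage such as neurons.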